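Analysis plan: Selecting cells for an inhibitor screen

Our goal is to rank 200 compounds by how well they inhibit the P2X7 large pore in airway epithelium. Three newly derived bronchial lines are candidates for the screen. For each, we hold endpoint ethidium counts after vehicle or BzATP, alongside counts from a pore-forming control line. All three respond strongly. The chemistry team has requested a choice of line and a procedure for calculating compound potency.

The ranking will describe large-pore inhibition only if the chosen line forms that pore. Strong ethidium staining does not guarantee this, because cells can stain as often as the control yet exclude larger molecules. Screening such a line could rank compounds against a different permeability.

We will therefore first test every candidate and the control with ethidium and the larger TO-PRO-3 in separate wells, using vehicle, BzATP, and BzATP plus a selective antagonist. Wells will be imaged every few seconds for 20 minutes or more at 37°C and constant pH. Attached cells exceeding the dye's vehicle mean by three standard deviations will score positive, and their onset times will be logged to expose delayed entry.

A line qualifies through antagonist-sensitive uptake of both dyes, with preference for onset close to the control's. Runs in which the control excludes TO-PRO-3 are invalid. If no candidate qualifies, we will try longer or stronger stimulation and differentiated cultures before committing compounds.

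Once a line is validated, ethidium alone can serve for screening. Percent inhibition will be 100 × (A − C)/(A − V), where A, C and V are the positive fractions with agonist, agonist plus compound, and vehicle. Compounds will be ranked by fitted IC50.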